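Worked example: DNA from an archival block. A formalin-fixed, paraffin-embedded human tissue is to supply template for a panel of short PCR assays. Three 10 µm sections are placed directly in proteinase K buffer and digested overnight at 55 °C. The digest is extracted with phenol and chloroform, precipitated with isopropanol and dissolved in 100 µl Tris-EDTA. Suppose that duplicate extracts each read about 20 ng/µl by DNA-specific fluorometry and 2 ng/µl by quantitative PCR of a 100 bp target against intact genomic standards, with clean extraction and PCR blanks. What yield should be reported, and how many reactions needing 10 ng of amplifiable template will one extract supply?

Let's start with what each number measures. Fluorometry gives 20 ng/µl in 100 µl, so we have about 2 µg of DNA. Quantitative PCR gives 2 ng/µl, so that DNA behaves like 200 ng of intact template at 100 bp. Formalin leaves adducts and crosslinks, and storage adds strand breaks. Such DNA can still bind dye while failing to amplify, so 10% amplifiability is unsurprising in an archival block.

We skipped dewaxing, so could paraffin be responsible instead? It could slow access to the tissue, but the sections are thin, the wax softens near 55 °C, and digestion runs overnight. Chloroform then dissolves the wax and carries it into the organic phase. To explain a tenfold gap, enough would have to survive extraction and precipitation to delay PCR by more than three cycles, which is unlikely. Any DNA lost with undigested tissue is already absent from both readings, so it cannot change our count of what is in the tube.

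What about the other reagents? Phenol and isopropanol can inhibit PCR, but ordinary phase separation, washing and drying leave little behind. EDTA binds magnesium, yet 5 µl of standard Tris-EDTA in a 25 µl reaction contributes only 0.2 mM, against roughly 1.5–3 mM magnesium. Clean blanks do not exclude inhibition, and a dilution series would reveal it, but nothing here makes it a better explanation than fixation damage.

So we report about 200 ng of amplifiable DNA per extract at 100 bp, alongside 2 µg of total DNA by fluorometry. Each 10 ng reaction takes 5 µl, giving us 20 reactions nominally, or about 18 after quantification and pipetting losses. That figure applies to targets near 100 bp, since appreciably longer ones will have less usable template.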